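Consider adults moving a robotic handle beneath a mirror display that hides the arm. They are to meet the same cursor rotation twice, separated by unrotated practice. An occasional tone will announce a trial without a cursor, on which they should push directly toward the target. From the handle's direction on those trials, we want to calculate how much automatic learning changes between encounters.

Write the mean probe angle as P = R + L + U + qA. Here R is new recalibration, L is leftover adaptation, U is any other implicit learning, A is the aim, and q is the fraction of probes on which aiming persists. Between encounters,

ΔP = ΔR + ΔL + ΔU + Δ(qA).

Since A is larger early in relearning, even a constant lapse rate could make ΔP positive with ΔR negative. Probes can indeed gain early while aftereffects shrink, though the evidence is marginal and post hoc, and the responsible term is unsettled.

Now clamp the cursor 15° off target and have people ignore it. With no reason to aim, qA drops out, leaving a measure of recalibration that could miss U. L remains, and shows in late-washout hand angle.

Next split ΔR = H + W, where H reflects perturbation history and W is the suppression that washout feedback causes. A first-exposure group given matched unrotated practice carries W alone.

So run two clamps, each followed by 10 no-feedback cycles, and estimate H as second exposure minus control, at cycles 3–7 and the first aftereffect cycle.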